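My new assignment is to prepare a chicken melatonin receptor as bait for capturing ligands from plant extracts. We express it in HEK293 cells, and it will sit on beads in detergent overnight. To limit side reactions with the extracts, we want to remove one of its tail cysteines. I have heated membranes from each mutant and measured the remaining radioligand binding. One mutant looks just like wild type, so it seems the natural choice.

That mutant might have lost a palmitate whose value shows only after solubilization, and a poorer performer might make better bait. Evidence from other receptors is slim, so I need my own comparison. I will purify every functional mutant and wild type into the bead buffer, keeping ligand and sterol equal, then warm them to about 40 °C. Specific binding at each time divided by initial binding will decide the winner. Since melts cannot locate palmitate, I will also request tandem mass spectrometry without reduction or alkylation, looking for cysteine plus 238.23 Da.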